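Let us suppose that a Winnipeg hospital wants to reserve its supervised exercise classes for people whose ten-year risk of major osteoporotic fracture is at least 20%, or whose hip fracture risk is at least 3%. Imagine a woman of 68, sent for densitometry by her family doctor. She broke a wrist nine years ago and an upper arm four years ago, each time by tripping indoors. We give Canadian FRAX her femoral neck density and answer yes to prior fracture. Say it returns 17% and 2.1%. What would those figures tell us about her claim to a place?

Notice that she has had two fractures, and we told the calculator only "yes". Among Manitobans aged 40 or older who are referred for bone density scans, Canadian FRAX runs low for people with her history, even with bone density included. Expect about 30% more major osteoporotic fractures than it predicts, and about 70% more hip fractures. The probable reason is that a yes/no answer conveys neither how many bones broke nor which ones.

So let us work through the correction. First, count her clinically diagnosed, low-trauma fractures, leaving out any of the skull, cervical spine, hands, ankles or feet. Her wrist and upper arm both qualify.

Second, confirm that she has had no fracture within the last two years. Her latest was four years ago, so we can proceed.

Third, obtain the Canadian FRAX probabilities with femoral neck density and prior fracture entered, as we have done.

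Fourth, multiply the major osteoporotic probability by 1.3 if there are two or more fractures, or a clinical vertebral fracture. Her 17% becomes about 22%.

Fifth, multiply the hip probability by 1.7 if there are two or more fractures. Her 2.1% becomes about 3.6%, though this factor is the less precise of the pair.

Had her only fracture been vertebral, we would have raised just the first figure. Had it been a hip, we would have raised neither, and guidelines often call either history high risk regardless. Had she been in another province, we would first have compared observed with predicted risk there, separately for each kind of fracture history.

For this Winnipeg patient, the printed figures would put her under both cutoffs, while the corrected ones put her over both. Offer her the place.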